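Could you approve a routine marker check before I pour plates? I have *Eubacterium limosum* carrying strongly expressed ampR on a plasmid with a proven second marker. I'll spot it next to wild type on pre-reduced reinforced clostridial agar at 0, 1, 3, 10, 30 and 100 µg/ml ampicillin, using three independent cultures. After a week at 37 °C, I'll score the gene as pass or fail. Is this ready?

Your score applies to the gene, whereas your plates examine just one of its possible substrates on one medium. Screens built like that tend to produce false rejections, because any activity outside the chosen conditions goes unseen. Large jumps in dose add another blind spot, as the entire useful range can fit inside one jump.

Both affect you. Expect ampR to show no advantage on ampicillin agar in this organism, so all three cultures would earn it an undeserved fail. It does protect in ampicillin broth, to around 5 µg/ml, and it selects on carbenicillin plates at around 15–25 µg/ml, which your jump from 10 to 30 would skip. We don't know why the drugs and formats differ.

So revise the plan to cover the related drug and broth before scoring anything. Pour separate ampicillin and carbenicillin series at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, keep your drug-free plate, and repeat both series in liquid. Your strain's limits may differ from those I've quoted. Heavy spots can flatter a marker, so follow up with freshly transformed cells and a no-DNA control, beginning at 20–25 µg/ml carbenicillin, and check colonies for the plasmid. Then record pass or fail for each pairing of drug and medium.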